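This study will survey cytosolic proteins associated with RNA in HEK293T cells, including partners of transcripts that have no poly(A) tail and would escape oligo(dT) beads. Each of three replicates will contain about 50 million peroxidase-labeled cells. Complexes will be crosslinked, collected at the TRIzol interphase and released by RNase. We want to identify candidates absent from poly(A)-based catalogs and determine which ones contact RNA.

Discovery samples will receive 0.1% formaldehyde at room temperature for 10 minutes after labeling, then a 5-minute quench in 125 mM glycine. The customary alternative, 254 nm UV at 400 mJ/cm², yields much less protein on blots from these cells and is no cleaner for histone H3 or actin. Known binders require RNase for recovery under either treatment. Formaldehyde hits will be reported as RNA-associated, because fixation does not prove contact. Priority candidates will undergo UV capture against uncrosslinked controls, with positives called direct binders and negatives retained as unresolved.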